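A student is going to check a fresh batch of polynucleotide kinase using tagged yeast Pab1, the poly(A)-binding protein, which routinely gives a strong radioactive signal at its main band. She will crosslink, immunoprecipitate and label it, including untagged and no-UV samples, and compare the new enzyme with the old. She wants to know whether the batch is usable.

When can reading just the main band mislead? It can do so when an unproven binder is blank there and a minor tagged form holds the label.

Does that concern apply to her test? No. Pab1 is a proven binder that labels at its main band, and it serves only to check a reagent.

How should she decide? She should compare the two enzymes' signals at or just above that band and confirm that both controls are blank there. If the signals are similar and the controls are clean, she should accept the batch.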